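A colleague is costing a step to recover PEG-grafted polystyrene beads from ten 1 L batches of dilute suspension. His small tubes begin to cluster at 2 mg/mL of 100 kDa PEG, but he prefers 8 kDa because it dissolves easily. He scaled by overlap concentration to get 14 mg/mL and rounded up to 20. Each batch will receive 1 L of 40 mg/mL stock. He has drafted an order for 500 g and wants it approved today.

The order should wait, because the planned dose will probably recover nothing. On PEG-grafted polystyrene, short free PEG can require 40–50 times the long-chain mass concentration, far more than overlap scaling predicts. His 2 mg/mL therefore becomes 80–100 mg/mL, with no further molecular-weight conversion.

That changes the purchase severalfold. Ten batches mixed 1:1 total 20 L, so merely reaching onset takes 1.6–2 kg. Working at 125 mg/mL would take 2.5 kg, and 150 mg/mL would take 3 kg. He should budget provisionally for 3 kg and a 300 mg/mL stock, since even 200 mg/mL only just reaches onset after mixing.

The factor rests on thin evidence from one particle type, so he should check it before ordering. He can set up small tubes at 0, 40, 60, 80, 100, 125 and 150 mg/mL near 20 °C, using the bead concentration the mixed batches will have. He should look for rapid separation and sediment, go higher if none appears, and confirm redispersion on dilution. The order is then 20 L times the chosen dose.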